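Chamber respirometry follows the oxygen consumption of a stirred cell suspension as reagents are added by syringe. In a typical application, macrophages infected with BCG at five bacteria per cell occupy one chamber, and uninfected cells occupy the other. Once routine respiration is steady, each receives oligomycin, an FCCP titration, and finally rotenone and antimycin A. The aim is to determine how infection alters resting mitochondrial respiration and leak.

This design requires an additional run for each suspension. Residual oxygen flux is ordinarily subtracted from all earlier states, but in heavily infected macrophages it can rise after uncoupling and inhibition, sometimes above routine flux. Subtraction then yields values that are too low or even negative. The likely cause is a cellular oxidative burst, so changing instruments offers no protection.

1. Divide one suspension between the two chambers, record routine flux, and add oligomycin to both. The traces should match.
2. Titrate FCCP into one chamber and equal volumes of solvent into the other, which must be free of uncoupler carryover.
3. Add rotenone and antimycin A to both at the same time.
4. Express flux per million cells. Subtract the solvent chamber's final minimum from routine flux to obtain basal respiration, and from the oligomycin minimum to obtain leak.
5. Replicate this for every condition, including uninfected cells.

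Support for the correction is limited and covers only these two parameters. Compare the paired residual fluxes, and if they agree, conventional subtraction is sufficient.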